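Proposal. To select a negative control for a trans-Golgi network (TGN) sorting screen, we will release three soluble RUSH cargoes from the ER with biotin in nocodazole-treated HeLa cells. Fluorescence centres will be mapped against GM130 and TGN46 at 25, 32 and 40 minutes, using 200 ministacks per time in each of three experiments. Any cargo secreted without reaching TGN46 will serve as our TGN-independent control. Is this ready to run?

Review. Variation among stacks is what reviewers usually query, but 600 per time point is ample. My reservation is that one coordinate will speak for molecules at different stages of a journey. A population-wide measure can give no sign of a subgroup doing something quite different. Yeast with weakened chromosome-end protection, for example, can grow normally while a damaged minority generates most of the mutations.

The overlooked subgroup here would be cargo already concentrated in the TGN. Averaged with later arrivals in the first cisterna, it can appear parked at the trans-Golgi throughout your 25–40 minute window. You could thus adopt a control that uses the TGN, then discard real hits because they affect it too. The effect is not consistent between laboratories, so it needs testing for your candidates.

The plan is not ready, because an early plateau cannot establish bypass. Please extend the chase to at least 60 minutes, with the ER emptied and Golgi signal still measurable. Add immunogold electron microscopy at a plateau time, reporting the percentage of gold in each cisterna and the TGN across more than 15 stacks. Make a version of each candidate cleavable by furin, which resides mainly in the TGN, and blot lysate and medium. Reject as a control any that shows late TGN46 overlap, a TGN gold peak and cleaved secreted protein.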